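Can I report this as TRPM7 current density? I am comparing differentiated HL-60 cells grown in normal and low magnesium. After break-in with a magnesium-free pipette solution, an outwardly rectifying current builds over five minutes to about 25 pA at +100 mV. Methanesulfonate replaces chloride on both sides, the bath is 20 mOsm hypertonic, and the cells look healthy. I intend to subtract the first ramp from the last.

That subtraction could count anion current as TRPM7. In neutrophils, dialysis alone brings on the LRRC8A-dependent "swelling-activated" current, which also grows over minutes and rectifies outwardly. A mildly hypertonic bath does not prevent it. Even gluconate permeates, so methanesulfonate offers no guarantee.

HL-60 cells may behave differently, so test yours. Once the current has developed, switch to a chloride bath with the same free divalents and correct for junction potentials. A larger outward current points to an anion contribution.

For the real comparison, use gluconate solutions, keep internal ionic strength around 150 mM, and have 100 µM NPPB present from the start. First establish whether NPPB alters TRPM7 itself, preferably under amphotericin perforated patch if enough current is measurable there. If it does, evaluate 10–20 µM DCPIB. Perforated patch should largely avoid the anion current, but cannot wash out magnesium as your protocol requires.

Finally, repeat the chloride switch with the blocker present at five minutes. Any remaining increase means some anion conductance is still contributing.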